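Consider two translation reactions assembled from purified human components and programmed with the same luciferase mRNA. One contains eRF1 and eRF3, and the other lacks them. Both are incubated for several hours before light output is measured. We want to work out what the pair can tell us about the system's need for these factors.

Light equals chains made multiplied by average activity per chain. Without release factors, nothing outcompetes mismatched tRNAs at the stop, so ribosomes apparently read through eventually. If the extended enzyme works, both terms can stay high.

Mass, however, rises by 0.11n kDa, where n counts codons to the next in-frame stop or transcript end. Therefore, blot an N-terminally tagged reporter from both reactions and look for that increase. Attached tRNA also adds mass, so require the shift to survive RNase A. Laboratories report mixed outcomes, so test these premises in your mixture.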